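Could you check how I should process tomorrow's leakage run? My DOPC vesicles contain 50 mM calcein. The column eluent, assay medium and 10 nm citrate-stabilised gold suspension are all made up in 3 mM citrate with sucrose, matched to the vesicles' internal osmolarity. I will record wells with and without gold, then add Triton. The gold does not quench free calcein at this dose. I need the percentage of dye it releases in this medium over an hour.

Your ordinary blank comparison will do. Attribution becomes a problem when NaCl balances the calcein, because gold and salt can cause leakage together while the salt-only blank stays flat. Your external solutions use sucrose and dilute buffer, so that cause is absent.

Keep the particle-to-lipid ratio fixed across replicates. At one hour, calculate 100 × (F − Fblank)/(FTriton − Fblank), using the gold well, its time-matched blank and its lysed reading. Report this as gold-induced release in buffered sucrose. A value near zero means the dye stayed inside, although gold may still have bound.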